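## One inducer dose can hide shared sites

In ChIP-seq of inducible, tagged CovR in group B Streptococcus, the same low inducer dose can give one strain fewer than half as many strong peaks as another. A single-dose comparison can therefore make shared sites look strain-specific.

The strain with fewer strong peaks has lower CovR phosphorylation, and phosphorylation raises promoter affinity in vitro. This may explain the gap, but less tagged protein or poorer ChIP recovery could also be responsible.

Do not infer activity from peak counts. The gap disappears at a relaxed threshold, and phosphorylation differences can hide sites in either strain. For natively expressed group A streptococcal CovR, lower phosphorylation weakens virulence-promoter peaks yet gives more peaks overall, many outside promoters. Unphosphorylated Bordetella BvgA instead loses its sites.

## Compare sites at two doses

1. Run every strain at both 50 and 200 ng/ml anhydrotetracycline, with untagged and uninduced controls. The higher dose narrows the gap but can raise background in the more phosphorylated strain. Other systems may need different doses.
2. Measure abundance by Western blot and phosphorylation on Phos-tag gels. A 12.5% gel with 20 μg of cold, unboiled protein extract is workable. Include a heated or non-phosphorylatable control.
3. Apply identical thresholds, such as enrichment above fourfold and an irreproducible discovery rate below 0.05. Count a site as shared if it passes in each strain at either dose.
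4. Compare enrichment site by site, separating promoter from non-promoter peaks. Recheck missing sites at enrichment above onefold. Such weak signals are widespread, so treat them as unresolved.
5. Before calling a site specific to either strain, consider phosphorylation, absent genes and sequence changes, even if it is missing at both doses. Whether induction recovers sites favored by low phosphorylation isn't established.

## Check your own regulator

The two-dose benefit is known for plasmid-expressed CovR during exponential growth in rich medium. Results on phosphorylation and binding differ between labs, so check your system.

In replicate cultures at both doses, compare abundance, phosphorylation and ChIP-qPCR enrichment at several sequence-identical promoter and non-promoter sites. Include weak sites, an unbound locus and an untagged control. If everything matches within replicate scatter, one dose is reasonable. If abundance differs, equalize it and retest. If phosphorylation or enrichment differs, sequence both doses. This detects a mismatch without showing its cause.

## When one dose is enough

One dose suffices for DNA absent from the other strain, for sites already passing in both, and for mapping one strain's main targets when peaks already explain nearly all strongly regulated genes. Otherwise, use both doses unless the strains pass your check.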